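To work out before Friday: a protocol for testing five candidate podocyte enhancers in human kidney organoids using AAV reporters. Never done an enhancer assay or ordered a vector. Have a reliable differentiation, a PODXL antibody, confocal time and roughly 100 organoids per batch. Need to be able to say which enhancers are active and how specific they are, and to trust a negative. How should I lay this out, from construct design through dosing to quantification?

I'd clone each enhancer upstream of a minimal promoter driving nuclear GFP, keeping each genome under 4.7 kb. Add a minimal-promoter-only negative and an NPHS2 or NPHS1 promoter positive. Have a vector core package all seven identically, plus CAG-driven nuclear mCherry as a delivery control, and allow four to six weeks.

Pilot the capsid before packaging, because a negative means nothing unless podocytes are transduced. Start with AAV6, which can label kidney organoids broadly where AAV2 is weak and AAV9 may give no visible signal. Compare ready-made AAV6, AAV2 and DJ reporters with the same cassette at 10^9, 10^10 and 10^11 vg per organoid, three organoids each. Dose once podocytes appear, overnight in 50 to 100 µL, and fix seven days later. Broad fluorescence doesn't guarantee podocyte coverage, so choose by the labelled fraction of PODXL-positive cells in sections, including the core. If delivery is poor, try earlier dosing, isolated glomeruli or lentivirus.

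For the screen, give each construct with mCherry at matched doses to ten organoids, and leave ten untreated. That uses 80 per batch. Repeat across three differentiations.

Stain sections for PODXL and DAPI, image with fixed settings and score blind, setting the GFP threshold from the negative control. Activity is the GFP-positive fraction of mCherry-positive podocytes, and specificity is that fraction compared with other mCherry-positive cells. PODXL also marks endothelium, so add WT1 or MAFB if possible. Treat batches as your replicates.

Call an enhancer negative only if the positive control works and a few hundred transduced podocytes stay at background. That establishes inactivity in this assay, though it might still work in mature podocytes or native chromatin.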